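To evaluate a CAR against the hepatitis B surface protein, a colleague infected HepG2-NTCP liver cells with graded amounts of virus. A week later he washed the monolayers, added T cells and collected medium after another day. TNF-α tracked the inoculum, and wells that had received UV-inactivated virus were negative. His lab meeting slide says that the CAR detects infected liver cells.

The slide goes beyond the evidence. Infected cells keep releasing envelope-bearing particles after washing, and these could activate the CAR themselves. The UV control produces no progeny, so it cannot settle this.

He should titrate purified virions onto T cells without liver cells and measure TNF-α after 24 hours, comparing his CAR with irrelevant-CAR and non-transduced cells. A response unique to his CAR shows particle recognition. Detection of infected cells needs its own evidence, such as surface staining plus specific lysis. For now, the slide should say "responds to cells, particles or both".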